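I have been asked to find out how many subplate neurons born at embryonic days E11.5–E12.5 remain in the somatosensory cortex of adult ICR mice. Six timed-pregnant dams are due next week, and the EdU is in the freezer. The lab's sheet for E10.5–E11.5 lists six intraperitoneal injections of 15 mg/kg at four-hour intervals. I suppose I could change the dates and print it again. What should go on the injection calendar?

Changing only the dates could cost me the litters. In ICR mice, the four-hour routine at E10.5–E11.5 leaves more than half the pups to grow up. One day later, frequent dosing, probably on that same routine, leaves nearly all stillborn or abandoned, and I might not know until delivery.

Since I need adults, each day gets a schedule chosen for survival. A lighter one yields adults at E11.5–E12.5, although I cannot count on a particular survival rate. The calendar will read four injections, 15 mg/kg each, six hours apart.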